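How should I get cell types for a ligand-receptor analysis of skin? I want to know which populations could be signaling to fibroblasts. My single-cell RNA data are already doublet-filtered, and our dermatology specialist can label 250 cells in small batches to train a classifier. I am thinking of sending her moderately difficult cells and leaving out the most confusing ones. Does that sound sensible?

**Best answer:** Send her the most confusing ones. Your signaling map depends on correct cell types, and selecting moderately difficult cells at the 75th percentile of prediction entropy consistently trains a worse classifier than picking at random. You have already dealt with doublets separately.

Start with 20 cells chosen by marker expression across your expected types. Train a random forest, have her label the 10 highest-entropy cells, and retrain. With that start, this reliably beats random selection. Skip only independently confirmed doublets or debris, and continue until you reach 250.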